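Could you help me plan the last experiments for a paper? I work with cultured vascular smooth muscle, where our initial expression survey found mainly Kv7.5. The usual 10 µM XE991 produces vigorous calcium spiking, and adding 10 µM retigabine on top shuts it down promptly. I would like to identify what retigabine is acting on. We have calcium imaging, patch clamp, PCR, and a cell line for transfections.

The predominance of Kv7.5 is what stands out. Its IC50 for XE991 is around 60 µM, compared with 1–5 µM for Kv7.1–7.4, so your dose probably leaves plenty of current despite the spiking. Retigabine can take partly blocked Kv7.5-containing channels above their original current, while doing little for blocked Kv7.4. Searching for a new target now would be premature.

1. Confirm the subunits at the passage you image, since cultures differ. Use quantitative PCR with supporting immunostaining, but do not treat brightness across antibodies as relative abundance.

2. Work out the fraction left unblocked, u = 1/(1 + concentration/IC50). This gives 0.86 for Kv7.5, though in practice you should expect closer to half. Substitute your own measurement once you have it.

3. Multiply u by the factor by which retigabine increases current at the relevant voltage. As a rough guide, a result close to one or higher means Kv7 could account for the reversal.

4. Put most of your effort into voltage clamp. Record in vehicle (Iv), XE991 (Ix), and XE991 with retigabine (Ir), then compute (Ir − Ix)/(Iv − Ix). One represents complete restoration. Run transfected Kv7.4 alongside as a sensitive reference. If Kv7.5 expresses poorly, pair it with Kv7.3.

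5. Follow membrane potential and calcium simultaneously in your muscle cells. Look for repolarization as spiking ends, then increase XE991 and see whether the rescue weakens. If retigabine still works once you have demonstrated nearly full block, turn to other candidates, including calcium channels.

Other groups' findings are mixed, and the evidence for current rescue comes from transfected heteromers at a fairly depolarized voltage, so the last step is your check that it applies to native cells. If it does, describe residual Kv7 current as the likely mechanism, while allowing that other actions may contribute.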